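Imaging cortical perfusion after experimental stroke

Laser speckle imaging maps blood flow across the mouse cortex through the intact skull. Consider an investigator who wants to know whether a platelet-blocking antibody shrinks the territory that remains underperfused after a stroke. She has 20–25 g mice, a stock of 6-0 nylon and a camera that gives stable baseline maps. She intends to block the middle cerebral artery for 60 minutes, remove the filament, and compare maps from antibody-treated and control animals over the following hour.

The customary occluder is bare nylon, but it acts mainly as a mechanical plug. Once it is removed, control cortex can regain roughly four-fifths of its flow, leaving an effective antibody little to improve. Better imaging cannot overcome this ceiling.

The remedy is to coat the filament with collagen, which activates platelets and should promote thrombosis that survives withdrawal. Heat-blunt, mark and disinfect the nylon first. Dip its insertion end repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry it, aiming for about 5 µg per filament. A batch of twenty should gain about 100 µg on a microbalance. Recheck tip diameter, keep the filaments dry and avoid heparin.

Control flow may then return to only about a third of baseline. That expectation rests on preliminary evidence, so first image control mice given coated or bare filaments of equal diameter. Require flow below 20% of baseline during occlusion, and confirm that coating leaves a deficit throughout the hour after withdrawal. Never discard an animal for poor reflow alone, since reflow is the outcome.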